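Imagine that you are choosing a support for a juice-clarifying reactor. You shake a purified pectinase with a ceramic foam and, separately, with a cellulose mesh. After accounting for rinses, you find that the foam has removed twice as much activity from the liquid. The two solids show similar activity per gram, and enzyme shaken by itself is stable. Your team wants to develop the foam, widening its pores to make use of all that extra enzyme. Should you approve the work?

Notice that nobody has measured protein. The extra enzyme is an inference from missing activity, and a shaken support can inactivate enzyme that remains in the liquid. The control contained no support, so it cannot exclude this. Your foam might hold no more pectinase than the mesh does.

For each material, measure total protein offered, P₀, and total protein in the supernatant plus rinses, P₁. Blank with buffer shaken with that material, and make sure nothing has precipitated. Now compare units per milligram before and after. A fall beyond replicate error tells you that dissolved enzyme was inactivated.

Because the enzyme is pure, yield is (P₀ − P₁)/P₀. Multiply the bound milligrams by the starting units per milligram, and divide the solid's measured activity by that product. This is effectiveness.

Relying on activity can roughly double the first number and halve the second, although that estimate rests on few systems. So calculate both for each support. If the extra protein is not on the foam, your team's argument for wider pores disappears.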